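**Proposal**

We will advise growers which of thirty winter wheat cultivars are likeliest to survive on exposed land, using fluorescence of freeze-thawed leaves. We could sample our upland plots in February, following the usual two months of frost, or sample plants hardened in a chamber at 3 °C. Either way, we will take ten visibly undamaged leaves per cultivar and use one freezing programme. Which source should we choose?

**Review**

The obvious objection, that winter-injured foliage would spoil the field readings, is largely met by your taking only undamaged leaves.

What matters more is that the two sources reach the same test by different routes. Organisms keep the physiological state that their surroundings have produced, even after meeting a common standard of readiness. Yeast cultures that all count as being at steady state can survive near-starvation differently according to how long they were held beforehand, for unknown reasons.

Here "hardened" is the label that conceals the difference. Chamber plants will never have frozen, and photosynthetic membranes may need repeated freezing before their tolerance represents the plant's. That explanation is unproven and the chamber evidence is thin, but expect a poorer ranking, which could put tender cultivars on exposed farms.

Choose the February plots, sampling before spring growth. Bag the leaves with ice, cool at 1.5 °C per hour to −18 °C, hold four hours and rewarm equally slowly. You can screen the run without waiting for survival counts: across cultivars, reaction-centre density, trapping and electron transport per cross-section should all correlate negatively with dissipation. Resample later if they don't, and confirm your final recommendations with whole-plant regrowth tests.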